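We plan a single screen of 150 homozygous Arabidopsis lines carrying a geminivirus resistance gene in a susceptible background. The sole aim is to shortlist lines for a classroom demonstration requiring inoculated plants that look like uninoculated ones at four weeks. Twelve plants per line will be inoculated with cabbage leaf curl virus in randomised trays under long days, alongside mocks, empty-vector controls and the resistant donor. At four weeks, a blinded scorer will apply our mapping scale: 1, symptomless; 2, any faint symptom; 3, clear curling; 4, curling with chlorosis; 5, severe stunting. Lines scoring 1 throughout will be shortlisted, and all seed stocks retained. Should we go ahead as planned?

Your scale would be a poor tool for ranking strong resistance, because a score of 1 lumps together plants that exclude the virus and plants that carry it without symptoms. For your demonstration, though, either will do. You need plants that look uninoculated at four weeks, and the boundary between 1 and 2 measures exactly that. Viral DNA measurements or a finer scale would not change which lines are useful.

Failed inoculation could make a susceptible line look resistant, but twelve plants give you good protection. Even if only half of inoculations succeeded, the chance of all twelve escaping independently would be 1 in 4,096, or about 0.04 false selections across 150 susceptible lines. Randomisation spreads local failures among lines, and the empty-vector controls would expose a generally weak inoculum.

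The procedure can also affect appearance independently of the virus. Inoculation can wound or stunt young plants, and that damage might be scored as a faint symptom, but your mocks show the blinded scorer's background rate. Long days will bring on bolting and may alter symptom development, yet the susceptible controls and resistant donor will show whether the contrast is clear under those conditions. A transgene insertion could itself cause curling or dwarfing, but rejecting such a line costs you little when you want healthy-looking plants.

Requiring all twelve plants to score 1 may discard a good line because of one blemished leaf. You need only a few reliable lines, however, and since you are keeping all the seed, the near misses remain available if the shortlist is short. Similarly, silencing in later generations matters little when you can sow the stocks you actually tested.

The risk of this screen giving you a misleading shortlist for that purpose is small, so go ahead as planned.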